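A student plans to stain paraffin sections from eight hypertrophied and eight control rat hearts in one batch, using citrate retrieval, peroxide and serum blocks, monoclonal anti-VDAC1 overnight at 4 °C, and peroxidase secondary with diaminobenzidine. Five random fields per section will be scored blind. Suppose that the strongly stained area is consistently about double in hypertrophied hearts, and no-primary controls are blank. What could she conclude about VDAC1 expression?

If this result turned out to be wrong despite blank controls, where would I look? Omitting the primary tests the secondary, endogenous peroxidase and tissue pigment, but says nothing about what the primary binds. VDAC2 and VDAC3 share roughly 70% of their sequence with VDAC1 and are present in heart, so cross-reaction is my first candidate. To create a false increase, though, the antibody would have to bind another isoform well, and that isoform would have to rise enough to drive the signal while VDAC1, itself abundant in heart, stayed flat. A steady cross-reacting background would tend to dilute the difference. Some clones do recognise several isoforms, so I would read the validation data for hers, but nothing here suggests that combination of events.

Next I wonder whether the hypertrophied cells simply hold more mitochondria. Larger cells alone would not double the stained fraction of a field already filled with muscle. Mitochondria occupy roughly a third of a rat myocyte, and that share usually changes modestly or falls in pathological hypertrophy. Extra mitochondria are therefore an unlikely main explanation, and would still mean more VDAC1 in the tissue.

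The scoring is the other step the control cannot assess. Diaminobenzidine deposition is not linear with antigen, and a moderate rise in intensity can push a large area over the threshold for strong staining. That readily changes the apparent size of the effect, but with one staining batch and a common threshold it should preserve the direction.

I think she can conclude that VDAC1 immunoreactivity is consistently increased in the hypertrophied hearts, which is good evidence of higher VDAC1 protein expression. She should report a doubling of strongly stained area, since the fold change in protein would need a quantitative blot. The result does not establish increased transcription, more VDAC1 per mitochondrion, or a causal role in hypertrophy.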